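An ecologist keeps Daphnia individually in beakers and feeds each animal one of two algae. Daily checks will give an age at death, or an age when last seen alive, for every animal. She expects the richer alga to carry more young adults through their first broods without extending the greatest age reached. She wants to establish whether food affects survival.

Prespecify a generalized Wilcoxon test, for the following reason.

Suppose n animals are at risk on a given day, a fraction f of them eat the richer alga, and d die. If food is irrelevant, deaths fall at random between groups. That group's count, O, is then hypergeometric, with mean E = df and variance V = df(1−f)(n−d)/(n−1).

Successive deviations are uncorrelated, so for weights w, the statistic

Z = Σw(O−E)/√(Σw²V)

is approximately standard normal.

If the alga protects only young adults, O−E starts negative and later hovers around zero or turns positive. Logrank sets w = 1, so those later days add noise or cancel the signal. Setting w to the pooled survival estimate shrinks their influence and gives the Wilcoxon test.

Report both tests. Neither bounds the gain in mean lifespan, which is the net area between the Kaplan-Meier curves and needs its own confidence interval.

Early action is an assumption for Daphnia, so plot pilot mortality against age first. If the effect is proportional or late, prefer logrank.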